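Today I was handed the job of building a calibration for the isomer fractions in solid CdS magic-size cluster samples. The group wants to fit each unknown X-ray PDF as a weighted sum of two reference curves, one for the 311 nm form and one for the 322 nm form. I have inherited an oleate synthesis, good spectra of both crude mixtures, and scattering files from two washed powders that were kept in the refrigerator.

Every fraction I report depends on pure references. Purifying oleate clusters can generate regular quantum dots, which those crude spectra would miss and my calibration would count as cluster signal. I'll therefore synthesize fresh standards with phenylacetate from the outset. Refrigeration worries me too, since solid 322 can become 311 at 15 °C, with the reverse at 50 °C. I'll time that drift and set drying, holding and scanning temperatures to suit. Not every lab sees this behavior, so I'll check spectra after each wash and scan for shifts or longer-wavelength absorption.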